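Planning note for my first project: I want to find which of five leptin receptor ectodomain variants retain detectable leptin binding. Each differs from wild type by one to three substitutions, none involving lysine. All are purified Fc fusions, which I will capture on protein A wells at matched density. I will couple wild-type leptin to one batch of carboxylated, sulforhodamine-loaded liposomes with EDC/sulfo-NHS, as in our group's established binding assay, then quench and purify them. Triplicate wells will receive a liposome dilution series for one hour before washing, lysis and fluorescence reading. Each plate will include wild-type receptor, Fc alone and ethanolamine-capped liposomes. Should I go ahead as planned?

The aim is to classify variants by whether they bind detectably, so the relevant risks are those that could create a false positive or a false negative.

EDC/sulfo-NHS coupling attaches leptin through its lysines and amino terminus, which could obscure the binding surface on some molecules. However, the chemistry already works in the group's assay, every variant sees the same liposome batch, and wild-type receptor confirms that batch's activity on each plate. The receptors never encounter the coupling reagents, since the liposomes are quenched and purified first, so their substitutions cannot affect labeling.

Each liposome carries many leptins, and the resulting avidity could make a weakened variant look much like wild type. That would undermine an affinity ranking, but it helps when the question is whether any binding remains. For the same reason, the one-hour incubation need not reach equilibrium.

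Unequal receptor loading is addressed by matched capture, with protein A presenting the fusions in a common orientation. Sticking to Fc or the well would appear with Fc alone, and leptin-independent binding of liposomes to a receptor would appear with the ethanolamine-capped preparation. A substitution might abolish binding through misfolding, but that variant would still be correctly scored as lacking detectable binding, since no claim is being made about which residues contact leptin.

None of these risks is likely to distort the classification being sought, and the experiment should go ahead as planned.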